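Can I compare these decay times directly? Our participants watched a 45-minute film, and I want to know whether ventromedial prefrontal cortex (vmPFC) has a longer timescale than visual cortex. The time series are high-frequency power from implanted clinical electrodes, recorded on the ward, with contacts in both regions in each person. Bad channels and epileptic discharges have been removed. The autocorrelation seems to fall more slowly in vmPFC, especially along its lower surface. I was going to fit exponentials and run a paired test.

Yes, go ahead with that analysis.

A slow lower edge of vmPFC would deserve suspicion in smoothed, conventionally denoised fMRI. Air in the sinuses distorts the scanner's magnetic field, and voxels with poor signal can show prolonged autocorrelation, possibly from breathing, movement and drift. Reports are mixed, so anyone with such scans should plot decay against temporal signal-to-noise ratio, regress it out and seek the remaining pattern in an independent acquisition.

Your signals, however, come from electrodes on a ward. Voltage recordings do not suffer susceptibility dropout, so that adjustment has nothing to correct here. The ordinary procedure is as follows.

1. Extract power with the same frequency band, referencing scheme and temporal window at every contact. Temporal smoothing itself creates autocorrelation, so the settings must match between regions.

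2. Calculate each contact's autocorrelation, extending the lags until the curve levels off. Treat removed stretches as missing, because joining their ends would distort the lags.

3. Fit A(t) = a·exp(−bt) + c, and look over the fitted curves to confirm that they follow the data.

4. Convert each fit to a duration. For a threshold of 0.1, the crossing time is ln[a/(0.1 − c)]/b. A curve with c at or above 0.1 never gets there, so flag it and report how many such contacts each region has.

5. Take the median across contacts for each region in each person. This keeps heavily implanted patients from dominating the result.

6. Run your paired test on those medians, and report the difference with a confidence interval.

7. Repeat with another threshold to see whether the ordering holds.

If vmPFC is consistently slower, you can report that its high-frequency activity has a longer timescale than that of visual cortex at the sampled sites during this film.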